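Cut through an RNA helix and one strand is left unpaired. It probably finds a new partner, which would explain why a medium-sized fragment can misfold while a shorter one folds correctly, as judged by its NMR spectrum.

Likewise, an element that protects a messenger RNA from decay can fail after modest trimming and work again after deeper cuts. Possibly the stump of an unnecessary hairpin tangles the active core. In both cases, failure may come from what stays behind.

**Exercise**

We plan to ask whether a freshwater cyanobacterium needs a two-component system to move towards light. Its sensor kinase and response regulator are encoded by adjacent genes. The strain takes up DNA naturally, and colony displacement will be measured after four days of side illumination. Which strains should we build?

**Solution**

A two-part system can be half removed, and a surviving half may disturb something that would work without either. Here the loose strand corresponds to an unpartnered protein, possibly exchanging phosphate with other pathways. A dispensable system could then seem necessary for movement. The evidence comes from one bacterial system, so this is only a suspicion here.

Both single mutants can be defective while the double is normal. Complementation cannot expose this, because it restores function and partnership together. Build unmarked, in-frame deletions of each gene and of both, and assay them beside the wild type. Call the system required only if the double moves poorly and restoring both genes rescues it.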